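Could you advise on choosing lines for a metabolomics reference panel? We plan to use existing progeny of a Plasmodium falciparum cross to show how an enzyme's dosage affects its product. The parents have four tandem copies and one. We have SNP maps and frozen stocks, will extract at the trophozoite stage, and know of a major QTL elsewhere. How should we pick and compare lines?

Be careful about assigning dosage from parentage. A tandem array can change length between parent and offspring while all the surrounding markers stay put, and in this parasite one cross can be enough.

Your maps therefore identify who supplied the region. A "high-dosage" group picked from them could include single-copy lines, making the metabolite look less responsive than it is.

Screen the stocks by quantitative PCR against a single-copy gene, tabulate copies against major-QTL genotype, and choose lines covering every available combination. Count again in every culture you extract. Then estimate the effect of measured copies separately in each QTL background, since only one may respond. Include single-copy lines in both wherever available, because a comparison of three copies with five could miss an effect that has already levelled off.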